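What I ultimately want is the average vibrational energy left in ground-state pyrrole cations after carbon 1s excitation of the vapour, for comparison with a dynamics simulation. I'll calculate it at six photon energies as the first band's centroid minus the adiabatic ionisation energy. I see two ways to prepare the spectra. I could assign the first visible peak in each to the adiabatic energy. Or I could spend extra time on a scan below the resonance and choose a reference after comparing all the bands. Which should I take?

I'll take the second, because any error in the energy scale passes straight into my vibrational energy. The origin that dominates pyrrole's first band in direct ionisation can be impossible to identify at this edge. If the first visible peak were really 0.1 eV above it, my kinetic energies would be 0.1 eV too high and the ions would seem 0.1 eV colder than they are. That error could vary across the resonance and distort the very trend I want.

The extra scan belongs several eV below resonance, with the same slits and pass energy. I'll plot all seven spectra against binding energy, using calibrated photon energies and no peak matching. Wherever the origin is securely identifiable, it remains my reference.

For the rest, my first candidate is the peak at 9.2 eV in the second band, whose envelope varies much less. It has to remain measurable, and its movement and reference precision must be small beside the trend I'm testing. If it passes, I'll give it its direct binding energy, add (hν − BE_ref) − KE_ref to the kinetic energies, and then calculate the centroids.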